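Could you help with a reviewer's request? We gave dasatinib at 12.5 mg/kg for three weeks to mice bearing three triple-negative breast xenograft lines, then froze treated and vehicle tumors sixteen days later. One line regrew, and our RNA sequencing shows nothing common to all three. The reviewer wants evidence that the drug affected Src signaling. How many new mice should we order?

Order none yet. Following weeks of treatment, dasatinib's mark on phosphorylation can outlast its clearance by up to about three weeks, and neither regrowth nor your sequencing excludes that. Run isobaric phosphotyrosine profiling on four or five frozen tumors per arm per line. Scale channels by their immunoprecipitation supernatant medians, then compare each site with its own line's vehicle mean. I would expect Src family kinases, their substrates, DDR1 and ephrin receptors to remain down. That expectation rests on slim evidence, so verify the direction in every line before replying.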